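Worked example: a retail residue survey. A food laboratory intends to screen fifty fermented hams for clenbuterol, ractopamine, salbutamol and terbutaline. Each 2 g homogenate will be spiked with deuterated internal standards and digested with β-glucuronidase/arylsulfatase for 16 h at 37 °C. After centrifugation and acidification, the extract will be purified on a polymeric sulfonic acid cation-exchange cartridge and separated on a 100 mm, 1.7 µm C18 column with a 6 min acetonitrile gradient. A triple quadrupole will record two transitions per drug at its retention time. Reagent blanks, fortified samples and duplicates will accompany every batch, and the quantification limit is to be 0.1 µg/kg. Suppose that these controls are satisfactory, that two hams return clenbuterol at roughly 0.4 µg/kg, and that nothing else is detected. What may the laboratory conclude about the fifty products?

The enzyme digestion releases conjugated drug, so the survey covers those residues as well as the free forms. The deuterated standards correct for extraction losses and ion suppression. Clean blanks argue against laboratory contamination, while satisfactory fortified samples show that the drugs would have been found if present.

Fermented ham is rich in amines and peptides, so could one of these pass for clenbuterol? It would have to survive the cleanup, elute at the position marked by the deuterated standard, share the precursor mass, and yield both fragments in the proportions required for routine identification. Clenbuterol's monitored ions carry two chlorine atoms, and ordinary protein breakdown products are very unlikely to match that whole pattern. A common fermentation product would also be expected in many hams, whereas forty-eight show no peak. Mistaken identity is therefore not a realistic explanation.

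At roughly 0.4 µg/kg, the two results are about four times the quantification limit and are supported by the duplicates, so they are not borderline signals.

The laboratory may conclude that two of the fifty hams, or 4% of those sampled, contain clenbuterol at approximately 0.4 µg/kg. The other forty-eight contain no detectable clenbuterol, and none of the fifty contains detectable ractopamine, salbutamol or terbutaline, with those negative results reportable as below 0.1 µg/kg.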